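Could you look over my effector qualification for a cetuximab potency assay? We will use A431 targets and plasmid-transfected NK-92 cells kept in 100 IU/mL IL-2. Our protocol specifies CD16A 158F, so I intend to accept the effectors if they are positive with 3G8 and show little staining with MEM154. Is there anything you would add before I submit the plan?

Sequence the effectors' cDNA across position 158, and make that your identity test. Your present rule could pass a V line too, because MEM154 stains NK-92 transfectants weakly even when they express V and discriminates poorly between the variants. Its ability to type fresh donor NK cells does not extend to your line. Run known genotypes, a no-template control and a no-reverse-transcriptase control with the sequencing. Keep 3G8, since you still need evidence of surface protein. Accept the effectors when the controls pass, the sequence reads F and 3G8 is clearly positive.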